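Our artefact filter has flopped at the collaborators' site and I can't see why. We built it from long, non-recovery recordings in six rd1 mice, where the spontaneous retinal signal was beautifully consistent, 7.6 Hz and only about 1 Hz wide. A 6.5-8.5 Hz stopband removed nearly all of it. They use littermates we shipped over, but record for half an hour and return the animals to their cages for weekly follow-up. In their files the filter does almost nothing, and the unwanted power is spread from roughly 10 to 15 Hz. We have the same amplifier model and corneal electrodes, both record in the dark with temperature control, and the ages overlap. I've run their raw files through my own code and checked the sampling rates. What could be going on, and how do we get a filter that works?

The likeliest cause is the anaesthetic. Non-recovery recordings often use urethane, whereas weekly follow-up usually means ketamine/xylazine or isoflurane. Urethane slows and sharpens the rd1 rhythm into a narrow peak like yours, while under ketamine/xylazine it is broad and lies around 10 to 15 Hz. Your filter was probably fitted to a drug effect, and misses their signal.

Compare drugs, doses and time since induction first. Also look at the first half hour of your own files, in case the rhythm only slows and narrows later. To confirm, record two or three mice on your rig with their regimen, then with yours as the terminal session. If the spectrum doesn't shift, compare temperature at the eye and check their files for heartbeat pickup, using an ECG or a wild-type.

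Rebuild the filter from their data alone, since urethane isn't an option for recovery work. Centre it on the median peak across animals, and widen the median width at half maximum to cover the spread of centres. A zero-phase stopband of about 9 to 16 Hz is a starting point, but fitting the band to a minute or two of unstimulated baseline from each session will cope better with drift and ageing. Refit for any other anaesthetic or for awake animals, where the band may differ.

A band that wide also removes part of a flash ERG and any flicker response near those frequencies, so add a known small waveform to their baseline and check that it survives. If it is distorted, average more sweeps with randomly jittered stimulus intervals instead, which cancels the rhythm as long as it isn't locked to the stimulus.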